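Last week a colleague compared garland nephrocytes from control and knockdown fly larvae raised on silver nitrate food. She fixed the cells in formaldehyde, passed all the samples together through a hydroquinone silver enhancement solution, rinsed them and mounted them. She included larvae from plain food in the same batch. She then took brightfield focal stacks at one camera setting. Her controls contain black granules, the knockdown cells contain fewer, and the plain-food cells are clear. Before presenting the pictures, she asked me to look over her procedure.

Her procedure is sound, and she can use the pictures as they are.

My first check with silver-fed nephrocytes is whether the inclusions were dark enough to see. In cells that have only been fixed, they can be yellowish and fade into the bright background. Such samples need an equal, timed exposure to mercury-lamp light through the DAPI filter, about 10 seconds, which turns the inclusions permanently brown before photography.

Her samples, however, went through a chemical developer together, and the granules are already black. There is no faint yellow deposit to bring out, so UV would offer little benefit. Ordinary brightfield photography is the right choice.

The remaining precautions are in place. One camera setting makes the groups comparable, the stacks cover granules at different depths, and the clear plain-food cells argue against deposits produced by the enhancer alone.

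She should merge each stack and report that the knockdown accumulates fewer visible silver granules. She should not convert darkness into an amount of silver, or conclude from these images alone that uptake, rather than delivery to lysosomes, is impaired.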